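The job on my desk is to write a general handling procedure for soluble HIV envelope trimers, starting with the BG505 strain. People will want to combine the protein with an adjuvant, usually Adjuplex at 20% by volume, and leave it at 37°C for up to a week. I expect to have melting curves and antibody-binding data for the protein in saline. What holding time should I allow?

I can't take a holding time from those data. BG505 survives a week in warm saline, but this Adjuplex mixture erases detectable apex and receptor-site antibody binding within three days. ISCOMATRIX adjuvant saves only about half over a week. Brief glutaraldehyde cross-linking keeps BG505 stable that long in either, though it can weaken some binding. I'll specify cross-linked protein and require native gels and antibody measurements on each actual formulation, beside saline, at mixing and on days 1, 3 and 7. I'll allow only as long as band and binding both last.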